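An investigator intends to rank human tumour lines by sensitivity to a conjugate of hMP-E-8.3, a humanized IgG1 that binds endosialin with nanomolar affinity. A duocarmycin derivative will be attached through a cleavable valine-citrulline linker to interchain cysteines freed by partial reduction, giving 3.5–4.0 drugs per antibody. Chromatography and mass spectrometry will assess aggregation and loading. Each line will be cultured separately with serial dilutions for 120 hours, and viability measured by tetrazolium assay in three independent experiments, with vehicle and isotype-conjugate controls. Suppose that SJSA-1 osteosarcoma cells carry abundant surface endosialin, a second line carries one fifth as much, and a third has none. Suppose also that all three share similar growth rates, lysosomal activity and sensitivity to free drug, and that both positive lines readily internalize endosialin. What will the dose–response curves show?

If this ranking failed despite clean controls, I would look first at antigen binding, since chromatography, mass spectrometry and the isotype conjugate don't measure it. Could conjugation have spoiled recognition? The interchain cysteines lie well away from the binding loops, and noncovalent contacts hold IgG1 together after partial reduction. At about four drugs per antibody, I expect little affinity loss. Erasing the targeting window would probably take a loss of orders of magnitude, and a modest one would affect both positive lines.

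I also wonder whether one fifth as much endosialin could already deliver a lethal dose of such a potent payload. It could at saturation, making the maximal killing similar. Below saturation, however, SJSA-1 still takes up more drug at each concentration, and 120 hours allows time for DNA damage to reduce viability.

I therefore expect SJSA-1 to show dose-dependent killing with the lowest IC50. The second line's curve should lie to the right, though not necessarily by exactly fivefold, and may show less complete killing. The negative line should track the isotype conjugate, staying near vehicle values until high concentrations cause toxicity through nonspecific uptake or released drug.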